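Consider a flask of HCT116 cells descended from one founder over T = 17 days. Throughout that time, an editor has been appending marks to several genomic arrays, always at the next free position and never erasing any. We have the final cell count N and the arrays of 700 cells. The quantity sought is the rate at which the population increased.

The usual shortcut freezes a UPGMA topology and re-dates it with an editing model, which can overstate growth more than twofold. A plausible, unverified argument shows why.

At editing rate k, an unsaturated array holds about kt marks at time t. An ancestor with m marks therefore dates to roughly m/k. But m cannot exceed its descendants' shared prefix, which one misplaced cell can erase. Divisions slide earlier, resembling faster growth.

Hence topology must vary along with times. Use SciPhy with origin T, per-array rates and unequal insertion probabilities.

More cheaply, note that order-aware distances grow roughly with time since divergence, provided editing is steady and unsaturated. So multiply UPGMA branches by T/(root height), fix them, and fit a birth-death-sampling model, whose interval will lack tree uncertainty.

That model assumes uniform sampling, so imposing 700/N can mislead. Estimate the fraction and compare both runs.

Report r = birth − death with its interval. Since empirical support is sparse, verify that exp(rT) approximates N and ln(2)/r matches known doubling times.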